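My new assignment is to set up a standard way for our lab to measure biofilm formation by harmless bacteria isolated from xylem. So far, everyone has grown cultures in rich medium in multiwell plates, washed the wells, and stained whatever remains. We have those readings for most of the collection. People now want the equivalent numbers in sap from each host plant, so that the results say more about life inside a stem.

I should build a cellulose-like surface into the assay and try it before calling any isolate a poor biofilm former. Simply pouring sap into our usual plates reproduces the vessel's fluid but omits its wall. Even well-grown cells may then wash away, leaving a severalfold underestimate that extra inoculum need not fix.

The material to use is carboxymethyl cellulose coupled to dopamine, which anchors it to glass or PDMS silicone. My starting recipe is 20 mg/mL in water with 20 µL of 1 M NaOH per mL, left on overnight at 37°C and rinsed three times. Water contact angle on glass should drop to around 15°.

The pilot will cross 0, 5, 10 and 20 mg/mL with sap and rich medium. I will record growth, then calculate crystal violet coverage as stained area over total area. Uninoculated wells for all eight conditions will show background staining, and the clearest separation from background wins.

I cannot assume that every isolate benefits, because validation is sparse. Coated PVC and polystyrene remain untested, so I will order glass-bottomed plates.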